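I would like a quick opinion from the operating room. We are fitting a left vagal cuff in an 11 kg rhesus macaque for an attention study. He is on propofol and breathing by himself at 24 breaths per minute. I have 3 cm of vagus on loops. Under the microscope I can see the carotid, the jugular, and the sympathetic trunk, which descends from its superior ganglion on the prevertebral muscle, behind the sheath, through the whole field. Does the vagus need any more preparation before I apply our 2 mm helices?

Apply the cuff now, and leave the epineurium intact. Extra dissection is needed when a macaque's sympathetic trunk hugs the vagus, joins it partway, or cannot be found, because the coils may then take in both nerves and accelerate the heart. You have the trunk in view on a separate course for the entire exposure. There is nothing to divide, and opening the vagus would simply risk injuring it.

1. Lift the nerve with minimal tension and wind on the two contacts, followed by the anchor. Your helix size is appropriate for an animal of his weight.
2. Relax the loops and check that each coil sits evenly around the vagus alone. Leave slack in the lead for neck movement.
3. Measure impedance at 1 kHz, looking for about 2.4 ± 1 kΩ. This checks the electrical connection.
4. Keep the present anesthetic and let him continue breathing unaided. Record at least 30 seconds of baseline.
5. Stimulate for 30 seconds with biphasic pulses at 30 Hz and 100 µs per phase, starting at 0.2 mA. Complete each train, as slowing begins only about halfway through, and rest for at least 30 seconds afterward.
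6. Raise the current gradually, repeating trains and computing 100 × (rate − baseline) / baseline. You want a repeatable respiratory fall of more than 20%, which from 24 means about 19 breaths per minute or fewer. Expect it near 1 mA.
7. Watch the ECG as usual, and reinspect the coils should the rate rise. A nearly steady pulse is expected and is no reason to add current. Close once the breathing response repeats.
8. From about two weeks, test him awake with 10-second trains and nasal capnography. Look for lower expired carbon dioxide at roughly 0.5–1 mA, and stop if he shows discomfort.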